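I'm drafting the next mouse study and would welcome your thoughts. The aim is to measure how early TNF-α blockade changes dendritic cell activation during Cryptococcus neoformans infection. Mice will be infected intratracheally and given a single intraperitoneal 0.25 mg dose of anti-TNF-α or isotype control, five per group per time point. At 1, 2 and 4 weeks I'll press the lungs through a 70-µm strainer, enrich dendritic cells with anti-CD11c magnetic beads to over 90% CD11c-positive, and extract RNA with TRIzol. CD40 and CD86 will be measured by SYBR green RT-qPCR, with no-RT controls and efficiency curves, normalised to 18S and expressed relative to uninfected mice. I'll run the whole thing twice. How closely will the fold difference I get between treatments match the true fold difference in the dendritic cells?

If I picture myself as a lung dendritic cell, I start out embedded in the airway wall or interstitium. When the lung is pressed through a strainer without collagenase, I am quite likely to stay in the discarded tissue or be torn apart. The alveolar macrophage nearby sits loosely in the airspace and comes out easily. In the mouse it is also strongly CD11c-positive, so the beads collect us both, and it counts towards the 90% purity.

I then spend an hour or two among debris and yeast, being spun and labelled. That could induce CD40 and CD86, but if I am kept cold, I transcribe little and should reach the TRIzol in roughly my original state. That seems a minor error.

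My companions matter much more. A few percent of stray cells would change little, but macrophages could well be the majority, especially in the uninfected reference. They supply 18S and express CD40 and CD86 at their own levels. Infection then recruits CD11c-positive monocyte-derived cells, and TNF-α blockade can alter both their recruitment and macrophage activation, so the mixture differs between treatments and over time. As a rough illustration, if dendritic cells carry five times more transcript per unit of RNA, and their share falls from 40% to 20%, the signal drops about 30% with no change in any cell. Equally, a steady macrophage background could dilute a real change. None of the PCR controls would notice.

So I wouldn't expect the measured fold difference to track the true one reliably, even in direction, and a second run would reproduce the bias. I would digest briefly with collagenase and DNase, then sort live CD45-positive, CD11c-positive, MHC II-high, Siglec-F-negative, CD64-negative cells, collecting CD64-positive monocyte-derived cells separately. Alternatively, I would measure CD40 and CD86 by flow cytometry within those gates. As drafted, the result describes only total CD11c-positive lung cells.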